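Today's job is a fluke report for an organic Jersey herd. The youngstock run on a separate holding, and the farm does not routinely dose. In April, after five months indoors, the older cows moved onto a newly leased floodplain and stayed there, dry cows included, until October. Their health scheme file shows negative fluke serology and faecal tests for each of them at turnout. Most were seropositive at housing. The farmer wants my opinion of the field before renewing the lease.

Most people would count the positive cows and blame the ground they have just grazed. I am inclined to do the same, provided the antibodies are new.

That reasoning fails when cows still carry flukes from their youth. With separate rearing land and no dosing, a large share can apparently test positive years after their last exposure. If October's results were all I had, I would be requesting numerical values across ages and dung samples, then looking for negative cows to track.

April's entries settle it, though. An old infection that was sustaining antibodies would have shown then, and five months indoors allowed ample time for the previous autumn's infections to become detectable. The same individuals changed from negative to positive while grazing one field. I see no reason to order further tests to locate the source.

I will write that the floodplain transmitted fluke this season. The affected cows need a veterinary treatment plan, and the farmer should weigh the cost of fencing wet areas and continued monitoring against the value of the lease.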